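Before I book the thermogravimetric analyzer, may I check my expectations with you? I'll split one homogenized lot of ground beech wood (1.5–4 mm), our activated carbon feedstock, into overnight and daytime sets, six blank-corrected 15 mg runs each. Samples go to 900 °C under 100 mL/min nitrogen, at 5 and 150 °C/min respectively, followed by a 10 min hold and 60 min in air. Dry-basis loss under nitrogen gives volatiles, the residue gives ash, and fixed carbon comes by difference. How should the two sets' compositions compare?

Our balance sees only mass remaining, so fixed carbon means the combustible char made during the run. If heating rate had no effect on that chemistry, both sets would reach the same plateau under nitrogen.

At 5 °C/min, however, wood lingers at temperatures where dehydration and cross-linking favour char. At 150 °C/min, it decomposes hotter and more leaves as tar and gas. The final hold cannot bring that carbon back.

Could thermal lag hide this by leaving the fast particles incompletely pyrolysed? Millimetre particles equilibrate in roughly seconds to tens of seconds, so ten minutes at 900 °C is ample. Could trace oxygen consume the slow runs' extra char? Assuming 10 ppm over 100 hot minutes, we would lose at most roughly 0.1 mg, or 0.7 percentage points. A leak-tight instrument should therefore preserve the difference.

We should expect higher fixed carbon and correspondingly lower volatiles overnight, by roughly two to four percentage points. Ash should agree within its considerable scatter, since we are weighing only around 0.1 mg. The apparent composition depends on the heating programme, so we should use one rate for comparing feedstocks, or the rate nearest our carbonisation process for estimating char yield.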